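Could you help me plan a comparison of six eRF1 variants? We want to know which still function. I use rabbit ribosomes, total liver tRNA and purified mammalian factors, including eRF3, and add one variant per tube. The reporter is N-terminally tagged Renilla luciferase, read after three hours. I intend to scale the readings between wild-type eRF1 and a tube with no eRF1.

Rank the variants by the size of the protein they yield. Even a dead variant could look bright, since waiting ribosomes can apparently misread the stop and finish an elongated, active enzyme.

Start by blotting your two controls for the tag. Experience elsewhere is inconsistent, and your rabbit system may differ from the human one. If omitting eRF1 produces heavier bands that resist RNase A, score every variant as normal-length signal divided by total reporter signal in its lane. Use luminescence for ranking only if it clearly separates those controls.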